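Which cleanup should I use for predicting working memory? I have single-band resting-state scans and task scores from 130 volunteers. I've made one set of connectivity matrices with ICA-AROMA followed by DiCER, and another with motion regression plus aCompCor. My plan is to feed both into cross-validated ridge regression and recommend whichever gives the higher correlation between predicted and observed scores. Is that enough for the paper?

Your AROMA matrices are one draw from a random procedure. ICA starts randomly, so reruns remove different components, and DiCER can amplify the differences. This does not average out across volunteers. Prediction accuracy can move by a few hundredths in r, enough to reverse a close comparison. Fixing the seed only preserves one arbitrary draw.

Run AROMA about ten times per person with different recorded seeds, and confirm that the decompositions differ. For each repetition, re-estimate the tissue signals and DiCER regressors, filter, rebuild the matrices and refit the ridge model. Keep participants, preprocessing, settings and folds constant. Don't average the matrices first, since that tests a different pipeline.

Report the mean, minimum and maximum accuracy. With K repetitions and standard deviation s, add runs until s/√K is small beside the gap between pipelines. The aCompCor pipeline needs only one run. If its accuracy falls inside the AROMA range, say that the winner depends on the run. Evidence on the size of this spread is limited, so rely on the range you measure.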